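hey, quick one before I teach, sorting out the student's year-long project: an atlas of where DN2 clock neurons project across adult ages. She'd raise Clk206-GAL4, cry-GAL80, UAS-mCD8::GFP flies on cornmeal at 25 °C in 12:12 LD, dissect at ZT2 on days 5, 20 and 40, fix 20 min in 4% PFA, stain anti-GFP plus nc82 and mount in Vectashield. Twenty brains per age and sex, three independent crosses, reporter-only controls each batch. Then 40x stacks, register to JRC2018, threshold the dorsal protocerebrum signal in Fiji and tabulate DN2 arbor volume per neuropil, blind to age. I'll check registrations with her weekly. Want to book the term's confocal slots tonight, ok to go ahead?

Thinking through what could change arbor volume besides age, I start with time of day, since clock neurons can remodel daily. Dissecting at ZT2 under a fixed light cycle handles that well enough. Fixation and mounting are shared across groups, and nc82 registration with your weekly checks should deal with modest differences in brain shape. Older brains are more autofluorescent, but antibody amplification and reporter-only controls should make that manageable.

I am less comfortable with what makes the signal specific to DN2s. The genotype works by subtraction, with cry-GAL80 silencing GAL4 in CRY-positive clock neurons and sparing the CRY-negative DN2s. Comparing ages assumes that this suppression is equally complete on days 5 and 40. However, cry expression tends to decline in ageing flies, and GAL80 driven by its promoter may decline too. Any suppressed cells within the Clk206 pattern could then begin making stable mCD8::GFP, which the antibody would readily detect.

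That matters because other clock neurons project into the same territory, particularly the small ventral lateral neurons, whose dorsal terminals lie close to the DN2s and are spread out in the morning. A threshold would count any such fibres as DN2 arbor, producing apparent expansion with age or hiding real loss. Reporter-only flies have no GAL4, so they cannot reveal failing suppression. The registrations would look fine, and dorsal stacks could miss the lateral cell bodies that give the problem away.

I think this is a real risk, though I cannot say that this particular transgene will weaken enough. I would book only pilot slots tonight and make the full series depend on one check. Start ageing flies now, then image whole brains of both sexes at days 5 and 40, co-stained for PDF and PER to identify the GFP-positive cells. If labelling stays confined to DN2s, proceed, and if it spreads, measure only arbors traceable to DN2 cell bodies.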